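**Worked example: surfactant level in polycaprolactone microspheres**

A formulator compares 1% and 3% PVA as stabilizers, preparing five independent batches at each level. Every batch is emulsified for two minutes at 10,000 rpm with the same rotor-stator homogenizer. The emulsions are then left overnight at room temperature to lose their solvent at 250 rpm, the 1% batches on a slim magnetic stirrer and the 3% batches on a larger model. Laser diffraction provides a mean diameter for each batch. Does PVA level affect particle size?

The detail an experienced formulator notices is that every emulsion passed through the same homogenizer before it reached a stir plate. Droplet breakup happens in that step, under shear far greater than a bar produces at 250 rpm. The overnight stirring merely keeps the droplets suspended while they harden.

The two plates would matter if their bars had made the emulsion. Different models can then give particles roughly a third apart in diameter despite identical settings, and neither consistent replicates nor a speed calculation excludes the bias. Such work calls for a single stirrer, or for every formulation to be run on each. Here the instrument that determines size was already held constant, so the ordinary analysis applies.

Treat the ten batches as ten observations. Take the natural log of each mean diameter, compare the two PVA levels with a two-sample t-test, and back-transform the difference and its confidence interval into a size ratio. Inspect the particles for roughness and clumping, as in any surfactant comparison. A clear difference can be attributed to PVA level under these homogenization conditions.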